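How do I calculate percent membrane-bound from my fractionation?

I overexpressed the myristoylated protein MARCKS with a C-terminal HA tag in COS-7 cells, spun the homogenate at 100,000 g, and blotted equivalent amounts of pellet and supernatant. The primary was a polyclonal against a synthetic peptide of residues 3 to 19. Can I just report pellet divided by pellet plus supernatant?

Antisera against unmodified N-terminal peptides can be nearly blind to myristoylated protein, even after SDS and when the peptide excludes Gly2. Your pellet should be enriched in that form, so you could badly underestimate membrane binding. Reprobe with anti-HA and apply your formula to those signals. This concern rests on a single antiserum, so check yours by blotting dilutions of confirmed myristoylated MARCKS and a G2A mutant with both antibodies. Keep your original numbers only if both forms give similar polyclonal-to-HA ratios within the linear range.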